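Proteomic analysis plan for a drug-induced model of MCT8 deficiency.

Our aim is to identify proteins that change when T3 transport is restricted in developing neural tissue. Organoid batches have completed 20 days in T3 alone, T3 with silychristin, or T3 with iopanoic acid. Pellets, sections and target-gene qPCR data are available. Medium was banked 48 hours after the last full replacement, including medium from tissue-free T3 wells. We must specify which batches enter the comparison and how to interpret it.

Batch eligibility will depend on hormone consumption. We will assay the banked medium and calculate depletion as 1 − (T3 in organoid wells / T3 in tissue-free wells). A batch qualifies if silychristin clearly lowers depletion relative to T3 alone, without tissue loss or excess apoptosis. Line-specific thresholds will be fixed from pilot material before anyone views the proteomes.

Target-gene suppression will play no part in eligibility. Sustained silychristin with T3 can elevate HR, KLF9 and DIO3, as iopanoic acid can, so that filter could exclude properly inhibited batches.

We will also calculate 3,3′-T2 / (3,3′-T2 + 3′-T1). Qualifying batches that remain near the T3-only value will be considered consistent with restricted transport. A marked shift towards the iopanoic acid value will be flagged as possible deiodinase inhibition.

Protein abundance will then be modelled by treatment, with batch as a blocking factor. Hits will be described as responses to silychristin, without assuming weaker T3 signalling. Support for this drug model is narrow, so relevance to MCT8 deficiency must be checked in mutant organoids.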